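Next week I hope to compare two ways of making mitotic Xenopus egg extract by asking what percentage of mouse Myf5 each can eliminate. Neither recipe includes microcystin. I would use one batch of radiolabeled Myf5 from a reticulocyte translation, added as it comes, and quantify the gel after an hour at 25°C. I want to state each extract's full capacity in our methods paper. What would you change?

I would test three substrate preparations in each extract. Mitotic Xenopus extract destroys more reticulocyte-made Myf5 when the translation has first been treated with phosphatase, so untreated protein will understate capacity. Treatment delays the appearance of a stable, hyperphosphorylated form without preventing it.

Keep a third of your translation untreated. Incubate another third at 37°C for 30 minutes with enough alkaline phosphatase agarose to leave only the fastest band. Handle the remainder identically with plain beads. Desalt each into 20 mM Tris-HCl, pH 7.5, add 2 µL to 18 µL of extract, and sample from zero to 60 minutes. Express the total of all Myf5 bands as a fraction of its initial value. Repeat, and use the plain-bead curve as the reference if handling has an effect.

The scientist replied, "Why does the treatment help, and would a different explanation change the plan?"

The expert answered, "Probably phosphates acquired during translation put Myf5 partway toward the stable form. It could instead be that the treatment weakens lysate kinases that travel into the extract. The comparison works either way, so run it and publish treated and untreated percentages for both recipes."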